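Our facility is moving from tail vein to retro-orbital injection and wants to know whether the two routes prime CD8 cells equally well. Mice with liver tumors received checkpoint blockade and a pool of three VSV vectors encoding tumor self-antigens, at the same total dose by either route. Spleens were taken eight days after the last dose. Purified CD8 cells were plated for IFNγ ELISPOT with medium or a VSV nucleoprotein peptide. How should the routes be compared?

Each spot marks a cell that secreted IFNγ. If a well holds N CD8 cells, a fraction f responds to the peptide, and background contributes B spots, the expected count is S = Nf + B. Rearranging gives net spots per million as (S − B) × 10^6 / N.

Because f changes over time, the harvest must suit the cells being counted. For a tumor self-antigen encoded by VSV, f can keep rising from day 10 to day 30. At a pooled dose, Nf may initially be lost in the background, so rejecting such an antigen requires a late test.

Here the stimulating peptide comes from the viral nucleoprotein. The wells therefore count antiviral cells, which peak around days 7 to 10, whatever else the vectors encode. Day 8 is appropriate, and this comparison needs no late cohort.

Check that the spots are countable, average each mouse's replicate wells, and apply the formula using its medium wells for B. Then report the difference between routes with a confidence interval, treating each mouse as one observation.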